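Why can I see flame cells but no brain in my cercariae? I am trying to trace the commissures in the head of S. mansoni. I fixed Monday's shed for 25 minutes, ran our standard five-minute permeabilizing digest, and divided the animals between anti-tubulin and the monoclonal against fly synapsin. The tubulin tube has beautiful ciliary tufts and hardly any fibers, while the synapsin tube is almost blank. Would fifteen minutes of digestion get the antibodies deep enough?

Best answer: More digestion is likely to make this worse. Flame cells are internal, so their brightness shows that antibody is already crossing the tegument. If your enzyme is Proteinase K, as little as 5 minutes at 2 µg/mL often eliminates neural tubulin labeling and leaves those cilia untouched. Synapsin staining suffers too, probably because its epitope gets cleaved.

Start with a new shed and use no protease at all. Mix it vigorously 1:1 with 8% formaldehyde in artificial pond water and leave it for 2 hours. Rinse with PBS containing 0.3% Triton X-100, treat with 1% SDS in PBS for 20 minutes at room temperature, and rinse again. Block for about 2 hours, then apply primary overnight at 4 °C. Wash for over 2 hours before another cold overnight incubation in secondary at 1:400–1:500.

Synapsin should outline the neuropil, the head cords with their commissures, and two tail cords. The loss from digestion has not been quantified, so include a digested aliquot if you want to see its effect in your hands.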